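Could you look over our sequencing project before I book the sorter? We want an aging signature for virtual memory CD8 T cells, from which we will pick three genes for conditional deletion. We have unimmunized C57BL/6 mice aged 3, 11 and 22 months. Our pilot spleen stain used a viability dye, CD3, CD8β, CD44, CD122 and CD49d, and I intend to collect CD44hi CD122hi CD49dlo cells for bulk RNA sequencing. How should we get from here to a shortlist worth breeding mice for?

Change the sort first, because your shortlist depends on it. That gate holds both virtual memory cells (TVM) and a substantial population of Ly49+ regulatory CD8 T cells (Tregs). Tregs peak at about 10–12 months and then decline, while TVM keep accumulating. Bulk sequencing would report this changing mixture as gene regulation. Aging Tregs also upregulate NK receptor genes such as *Klrk1*, so you could pick a target from the wrong cell type.

1. Add anti-Ly49C/F/I/H, clone 14B11, in its own channel. It mainly detects Ly49F here. For stricter exclusion, include Ly49A and Ly49G2.
2. Gate live singlet CD3+ CD8β+ lymphocytes, then CD44hi cells, then CD122hi CD49dlo cells.
3. Set the Ly49 boundary using naive CD8 cells as the negative reference and NK cells as the positive reference.
4. Sort Ly49− TVM and Ly49+ cells into separate tubes from every mouse. Enlarge the oldest group, since mice beyond 20 months vary widely.
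5. Stain a fixed aliquot for Helios, which should be strongly enriched in the Ly49+ fraction. Foxp3 will not identify these Tregs. Label that fraction Treg-enriched, because its Helios− cells have an unresolved identity.
6. Record each mouse's Ly49+ fraction, f. Calculate TVM frequency as the original gate frequency × (1 − f), and report cells per spleen too.
7. Sequence the fractions separately, and choose candidates from age comparisons within the Ly49− libraries.

Keep the split when you analyze your knockouts. Both populations need Eomes, but only TVM appear to need T-bet, so genotype can alter the mixture too.

This advice rests on C57BL/6 spleens and deletion in mature T cells, and findings differ between laboratories. Before paying for libraries, repeat your pilot with Ly49 and Helios at all three ages to see whether it holds in your colony.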